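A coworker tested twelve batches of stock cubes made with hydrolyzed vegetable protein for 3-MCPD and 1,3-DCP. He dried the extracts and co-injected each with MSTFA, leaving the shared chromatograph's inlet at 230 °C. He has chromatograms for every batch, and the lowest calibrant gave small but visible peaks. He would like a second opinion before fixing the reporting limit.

He should rerun that calibrant with the inlet near 100 °C. At 230 °C, MSTFA (boiling point about 130 °C) likely escapes the liner before its work is done, shrinking the peaks. Cooling still leaves apparent yields below half. To approach half for 3-MCPD and four-fifths for 1,3-DCP, he needs an inlet ramp of 2 °C/s from 60 to 250 °C and a 120-second splitless period. Not every laboratory sees this benefit, so he should confirm it with replicate areas at neighboring temperatures, ignoring internal-standard ratios.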